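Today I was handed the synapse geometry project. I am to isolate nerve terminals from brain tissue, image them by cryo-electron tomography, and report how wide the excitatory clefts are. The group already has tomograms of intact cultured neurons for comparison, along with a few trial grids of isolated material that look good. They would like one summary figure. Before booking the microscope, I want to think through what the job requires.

My instinct is to measure everything with a good postsynaptic density, assuming that adhesion proteins hold the gap fixed. But membranes can stay attached while moving apart. Where only an open scrap of postsynaptic membrane remains, the cleft can be around 40 nm instead of 31, some 30% too wide, with ordinary-looking densities and vesicles. Where that membrane forms a closed sac, I expect about 32 nm.

So I need both forms on my grids. I will homogenize, centrifuge for 10 minutes at 800 g, and keep the supernatant, which contains the two together. That gives me a control of identical age, buffer and imaging history, which the cultures cannot offer.

Above all, I must label junctions before I know their widths. I will page through each volume and call the postsynaptic side sealed, open or uncertain. I will also write down my landmarks, since choosing bilayer centers over facing surfaces adds about 4–5 nm.

The figure will have to show each label separately, and I should allow for more scatter than in the cultures. If I merged them, I would get approximately 32 + 8f nm for an open share f. Any later treatment that shifted that share would seem to alter the cleft.

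Then I have two checks to make. Does open minus sealed come out similarly in every preparation? Do the sealed ones agree with our intact neurons? If neither isolated form agrees, I will look at solutions, tissue origin and how I measured.

For native distances, I will quote the intact synapses, plus the sealed terminals if they pass. The open ones, being thinner, can still serve for studying postsynaptic organization.

I should hold these numbers loosely. Support is slim, the cause is untested, and purified terminals in physiological saline might not widen. Nor can I extend this to inhibitory contacts. My own paired differences will decide.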